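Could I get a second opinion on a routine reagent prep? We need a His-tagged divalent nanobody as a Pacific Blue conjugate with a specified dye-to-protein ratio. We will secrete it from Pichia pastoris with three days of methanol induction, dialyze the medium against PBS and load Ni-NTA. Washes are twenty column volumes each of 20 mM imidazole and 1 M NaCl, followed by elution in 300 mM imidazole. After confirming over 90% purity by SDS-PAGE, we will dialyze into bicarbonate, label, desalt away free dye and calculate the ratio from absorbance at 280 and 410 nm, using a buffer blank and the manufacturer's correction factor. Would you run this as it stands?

The labeling chemistry looks sound. Dialyzing the medium removes small components that interfere with nickel binding, the washes should remove most loosely bound proteins, and thorough dialysis into bicarbonate deals with imidazole before the reactive dye is added. Desalting should remove a free dye as small as Pacific Blue.

The calculation is more demanding, because it assumes that the conjugate differs from the buffer blank only by nanobody and dye. Pichia cultures induced with methanol for several days commonly develop yellow to green pigment in the medium. Some of this material can associate with secreted protein and persist through dialysis and affinity purification. The long imidazole and salt washes should reduce it, but neither reliably strips pigment held by hydrophobic contacts. A gel showing over 90% purity would not settle the matter, since it reports stained protein.

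Any retained yellow material would absorb near 410 nm and be counted as Pacific Blue. That dye has a modest extinction coefficient, so even a faint background could matter. Pigment may also absorb at 280 nm and distort the protein estimate. The manufacturer's factor corrects only for the dye's own absorbance at 280 nm, leaving both errors untouched. The likelier result is an overstated ratio, with an underlabeled batch appearing to meet specification.

Carryover is a credible risk, although its size in this preparation cannot be predicted. The prep should go ahead with one added check before labeling, which is to record a spectrum of the unlabeled nanobody after the bicarbonate dialysis. If absorbance at 410 nm is negligible beside that expected at the target ratio, the planned calculation stands. If it is appreciable, carry an aliquot through mock labeling and desalting, and subtract its background at matched protein concentration, measured independently of absorbance at 280 nm.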